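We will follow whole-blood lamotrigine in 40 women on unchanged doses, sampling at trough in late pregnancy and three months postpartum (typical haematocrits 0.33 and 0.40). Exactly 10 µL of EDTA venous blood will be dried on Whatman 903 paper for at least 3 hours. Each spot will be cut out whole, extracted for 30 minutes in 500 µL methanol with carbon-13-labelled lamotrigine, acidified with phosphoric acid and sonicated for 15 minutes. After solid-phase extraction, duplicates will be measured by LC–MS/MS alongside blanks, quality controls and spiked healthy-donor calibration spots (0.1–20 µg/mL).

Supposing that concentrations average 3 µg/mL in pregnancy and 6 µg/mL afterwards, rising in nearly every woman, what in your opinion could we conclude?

Let's start with what dried-spot calibration assumes, which is that patient blood behaves on paper like healthy-donor blood. Our pregnancy samples have fewer red cells, so they will spread further. If we punched a fixed disc, that would change the volume sampled. But we apply exactly 10 µL and cut out the whole spot, so all the drug enters the tube however far it spreads.

Next we have extraction. Spots richer in red cells can release drug less readily, and the labelled standard, added in the solvent, corrects for later losses and ion suppression but not for drug left in the paper. To manufacture our doubling, though, recovery at a haematocrit of 0.33 would have to be half that at 0.40. With a small, stable molecule, a fiftyfold volume of methanol and sonication, we would expect a difference of roughly a few percent, probably favouring the pregnancy samples. Quality controls at both haematocrits would put a number on it.

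Finally, could the changing cell fraction raise whole-blood levels while plasma levels stayed put? Lamotrigine distributes into both cells and plasma. Even if we let the cells hold twice the plasma concentration, the blood-to-plasma ratio would move only from 1.33 to 1.40, about 5%. That is far short of twofold, and both means sit comfortably within our calibration range.

So we could conclude that whole-blood trough lamotrigine really is about half as high in late pregnancy as at three months postpartum on the same dose. Assuming comparable adherence, that fits roughly doubled apparent clearance, as expected from increased glucuronidation in pregnancy, although we have not measured the mechanism. It supports monitoring during pregnancy and reviewing any dose increase promptly after delivery. We should report the values as whole-blood concentrations, and would need clinical outcomes to say what the fall means for seizure control.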